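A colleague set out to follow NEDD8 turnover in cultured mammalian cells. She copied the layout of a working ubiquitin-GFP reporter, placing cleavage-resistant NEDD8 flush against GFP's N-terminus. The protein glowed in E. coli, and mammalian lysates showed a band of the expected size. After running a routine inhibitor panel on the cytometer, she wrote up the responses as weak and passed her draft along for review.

Rebuild the fusion with an eight-residue spacer, then repeat the panel. Without one, this protein gives very little light in mammalian cells, hiding most inhibitor-induced buildup. Bacterial brightness, an intact band and the ubiquitin precedent cannot exclude that. Spacing can recover fluorescence while leaving the protein short-lived, although support for this is narrow. In the intended cells, inhibit ubiquitin E1 and divide the fluorescence increase by the band intensity increase. Run a reliably fluorescent, destabilized GFP on the same membrane. A severalfold deficit calls for another spacer or a blot readout.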